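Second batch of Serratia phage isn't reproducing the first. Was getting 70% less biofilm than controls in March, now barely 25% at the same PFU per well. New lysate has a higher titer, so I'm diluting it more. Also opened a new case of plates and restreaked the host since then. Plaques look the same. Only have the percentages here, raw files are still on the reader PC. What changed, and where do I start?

My best bet is that the extra dilution leaves less free depolymerase or other active lysate material per well, which PFU doesn't measure. The new plates or a host variant come next.

Check the raw March controls first, since a shift in medium-only wells points toward plates or host. If your controls were heated lysate, that can increase biofilm in some systems but not others, so March's less diluted control may have exaggerated the reduction. Check by recalculating both runs against medium-only wells. Then retiter both lysates together and compare them at equal PFU and equal volume, using both plate cases and old and new streaks if available.

- If equal volume restores activity, dose by biofilm activity. Adding phage-free ultrafiltrate can test for soluble factors, though large depolymerases may be retained.
- If plates matter, match the original surface treatment.
- If the host matters, return to frozen stock and check temperature, which strongly affects Serratia biofilm.

If only the March lysate works, repropagate from it.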